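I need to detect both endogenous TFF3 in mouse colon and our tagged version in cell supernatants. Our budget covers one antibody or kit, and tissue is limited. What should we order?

Order one antibody against TFF3 itself, ideally a rabbit polyclonal validated for western blotting on mouse colon. A tag antibody would miss the endogenous protein, while a blot can detect both and usually distinguish them by size. Favour knockout validation and paraffin staining data, and check that the immunogen is not just the terminus you tagged. If your construct is human, you need demonstrated reactivity with both species.

For the first run, I would do the following:

- Optimise on supernatant to save tissue, using 20 µL of serum-free conditioned medium beside an empty-vector control. Concentrate with a 3 kDa filter if it is faint. Check a colon lane before settling on conditions, since those that detect the recombinant may miss the natural protein, particularly with a monoclonal.
- Load 20 to 30 µg of colon lysate. A 10 mg piece supplies many lanes, but rinse gently because the mucus holds TFF3.
- Reduce with fresh 100 mM DTT, since much colonic TFF3 is disulfide-linked to FCGBP.
- Use a 16% Tricine gel, 0.2 µm PVDF and a short transfer, around 30 minutes at 100 V. Expect roughly 7 to 10 kDa, plus the tag.

Choose a mouse TFF3 ELISA instead only if you need concentrations and your construct is mouse. It cannot distinguish the two forms, and the tag may affect recognition.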